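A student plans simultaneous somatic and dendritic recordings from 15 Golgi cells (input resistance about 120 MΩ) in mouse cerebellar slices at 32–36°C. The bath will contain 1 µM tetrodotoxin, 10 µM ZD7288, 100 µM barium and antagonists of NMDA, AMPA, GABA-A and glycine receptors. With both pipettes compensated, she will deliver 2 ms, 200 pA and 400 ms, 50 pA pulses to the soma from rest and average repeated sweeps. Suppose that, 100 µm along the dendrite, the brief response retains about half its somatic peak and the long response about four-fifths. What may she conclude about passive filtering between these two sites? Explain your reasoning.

A passive dendrite behaves as a leaky cable. Sustained voltages decay with distance according to its axial and membrane resistances. Brief signals decay further because they end before the distant membrane capacitance has charged.

This description requires a linear membrane, and some calcium and potassium channels remain unblocked here. To distort the result, they would have to open or close appreciably during the pulses. However, the long pulse gives only about 6 mV (50 pA × 120 MΩ). The brief pulse delivers 0.4 pC, or roughly 4–8 mV for an assumed 50–100 pF. Such small departures from rest should recruit little extra conductance, especially with sodium, HCN and inward rectifier channels blocked, so a passive interpretation is reasonable.

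She may conclude that the path from soma to dendrite acts as a low-pass filter. Over 100 µm, a sustained signal loses about 20% of its amplitude, whereas the brief one loses about 50%. These figures apply to outward spread, and attenuation towards the soma will generally be greater.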